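Medium harvested from tumour cells is used to give tumour-like features to blood vessels grown on a chip. About one part in three works well. Larger shares raise tumour markers further, but deform the vessels, probably by overstimulation, until liquid no longer passes dependably. A treatment can therefore be intensified to the point where the finished product fails.

**Worked case**

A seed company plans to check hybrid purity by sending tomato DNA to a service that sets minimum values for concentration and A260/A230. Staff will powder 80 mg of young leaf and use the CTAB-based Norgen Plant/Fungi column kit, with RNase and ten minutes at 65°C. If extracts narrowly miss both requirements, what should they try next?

Here too, an early treatment is applied forcefully, although its side effects may undermine the final product. Heating matches the tumour medium, and clean eluted DNA matches a working vessel. Heat possibly releases polysaccharides that both hinder binding and contaminate the eluate, so staff could reject good tissue or heat it further in vain.

In this kit, room-temperature lysis gives roughly 40% more DNA from young tomato leaves, and tends to improve A260/A230. Staff should halve about ten frozen powders and lyse the halves for ten minutes at 25°C and 65°C respectively, keeping all else equal. They should switch if the cooler halves show higher fluorometric yields and ratios nearer 2.0–2.2.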